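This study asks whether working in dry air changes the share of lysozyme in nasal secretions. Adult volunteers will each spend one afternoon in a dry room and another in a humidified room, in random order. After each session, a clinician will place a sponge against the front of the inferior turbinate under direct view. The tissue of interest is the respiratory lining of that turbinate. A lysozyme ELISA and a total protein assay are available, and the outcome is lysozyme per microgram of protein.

Sponge sampling can mislead when the intended source is olfactory mucosa. That tissue is patchy and lies deep in the cleft, so a sponge probably gathers mostly respiratory mucus, and a small head-down lavage is the better default. Here the intended source is accessible respiratory lining, and the sponge rests directly on it. We will therefore use sponges as planned.

1. We will sample the same side at the same time of day on both visits, postponing a visit if the volunteer has a cold.

2. The clinician will use one sponge type throughout, leave each sponge for ten minutes and record any bleeding.

3. We will recover the fluid by centrifugation, divide it into aliquots, freeze it promptly and store it at −80°C. Visibly bloody samples will be excluded, since blood adds protein to the denominator.

4. Before the main assays, we will pass a known amount of lysozyme through an unused sponge to check recovery. A dilution series of pooled mucus will establish the working range of each assay.

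5. An analyst who does not know the room assignments will measure lysozyme and total protein in duplicate, keeping both samples from each person on the same plate.

6. We will divide lysozyme in µg/mL by total protein in mg/mL to obtain ng of lysozyme per µg of protein.

7. We will model the logarithm of this value with room and visit order as fixed effects and volunteer as a random effect. The room effect will be reported as a dry-to-humid ratio with its 95% confidence interval.

8. We will also report the two concentrations separately, so that readers can see whether a change arose from lysozyme or from other proteins.

The conclusions will apply to secretions on the respiratory surface of the inferior turbinate.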